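Anyone counting molecules with a nanopore would expect a stronger sample to give more counts. Each molecule briefly interrupts a current through the pore. Yet too much microcystin, a water contaminant, leaves an aerolysin pore blocked and yields fewer usable signals, possibly because the molecules stick or enter on each other's heels.

Microscopists meet a similar disappointment with small tags that glow on binding a partner fragment. A string of tags should far outshine one, but native mNeonGreen3A repeats are barely brighter, probably because their oily parts cling together. In both cases, crowding a sticky material fails to deliver what the extra amount promises.

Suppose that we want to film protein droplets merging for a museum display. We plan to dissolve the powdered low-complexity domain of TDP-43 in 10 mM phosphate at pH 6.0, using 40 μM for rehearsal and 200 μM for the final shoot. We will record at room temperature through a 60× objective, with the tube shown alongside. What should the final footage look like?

Here too, a self-adhesive material is being crowded to get more out of it, and such materials can tie themselves up in unproductive forms. The protein corresponds to the contaminant or the tags, and merging droplets to clean counts or light. The final shoot could therefore be worse than the rehearsal, leaving viewers with motionless specks.

The analogy cannot supply the details, which are known from one tagged construct and have no proven explanation. For this domain, more protein can give smaller droplets that do not fuse. Expect merging droplets of 2–4 μm near 40 μM, but submicrometre ones that merely stick at 100 μM. At 200 μM even the cloudiness falls, so a faint tube does not mean that there is barely enough protein to form droplets.

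Shoot at about 40 μM, using samples matched in age and final pH. If a concentrated tube is already made, dilute it with the same buffer and watch for several minutes. Halving 200 μM can enlarge the droplets and cloud the tube, but continue toward 40 μM to catch them merging.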